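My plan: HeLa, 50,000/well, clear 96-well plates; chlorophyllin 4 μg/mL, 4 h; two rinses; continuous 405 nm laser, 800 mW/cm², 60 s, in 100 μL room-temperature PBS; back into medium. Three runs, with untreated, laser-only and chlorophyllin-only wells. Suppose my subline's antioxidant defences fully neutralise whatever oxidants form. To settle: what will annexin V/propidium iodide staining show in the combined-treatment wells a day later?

With oxidants fully neutralised, we lose the photodynamic route to death, so let's see whether heat could replace it. We deliver 48 J/cm² over about 0.32 cm², or roughly 15 J per well. Our 100 μL of PBS needs 0.42 J per degree, so complete absorption without cooling would add about 37 °C. To kill cells within a minute, we would need to approach 50 °C, which means capturing most of the beam.

How much can we actually absorb? The loading solution is roughly 6 μM, giving an absorbance of around 0.1 over a 3 mm depth. We then rinse most of it away. Even if the cells keep a generous tenth, they absorb about 2% of the light, adding less than a degree. The plastic might contribute another degree or two, leaving us well below incubator temperature.

Could the cells get much hotter than the liquid? Heat crosses a cell in about a millisecond, while we supply it continuously over 60 seconds, so it escapes far too quickly to build hot spots. We might also wonder about dark toxicity, but four hours at this low concentration should be well tolerated, and our chlorophyllin-only wells cover that.

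So a day later, we expect the combined-treatment cells to be overwhelmingly annexin V negative and propidium iodide negative. Staining should stay at the background level of the three controls, roughly a few percent to a tenth of cells depending on crowding and handling.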